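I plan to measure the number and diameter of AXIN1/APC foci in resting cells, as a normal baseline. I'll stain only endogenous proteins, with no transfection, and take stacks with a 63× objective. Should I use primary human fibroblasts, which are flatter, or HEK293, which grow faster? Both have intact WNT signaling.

Overexpression puncta are the familiar hazard, and you avoid those by not transfecting. Yet one candidate was established with viral DNA, and such lines keep producing proteins that can reorganize their own. Their resting state may therefore be far from normal.

For HEK293, the relevant product is adenoviral E1B-55k. It can pull endogenous AXIN1, APC, DVL2 and tankyrase into usually one perinuclear mass of 1–4 µm, so your baseline would show too few foci, and too large. Its prominence differs from lab to lab, which makes it something to check.

Take the fibroblasts, remembering that diffuse staining may hide complexes too small to resolve. If you add HEK293, identify aggregates by E1B-55k co-staining, since position isn't diagnostic. List objects overlapping the filled three-dimensional mask separately, scoring at least 100 cells per condition. Test their dependence with two E1B-55k siRNAs and a control, immunoblotted at about 72 hours, and accept as normal only what the fibroblasts also show.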